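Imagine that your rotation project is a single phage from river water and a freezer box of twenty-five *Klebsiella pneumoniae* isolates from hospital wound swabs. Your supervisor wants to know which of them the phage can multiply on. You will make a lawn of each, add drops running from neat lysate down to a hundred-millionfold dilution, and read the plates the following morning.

The customary rule is "no plaques, no host", and it undercounts. Among clinical *K. pneumoniae*, a minority of isolates showing only an opaque zone will increase the titre in liquid. The zone cannot tell you which ones.

Put each of them, growing exponentially in LB, with 0.1 phage per cell. Allow 24 hours at 37 °C and 110 rpm, then compare starting and final cell-free titres on the propagation strain. Include a cell-free flask, an uninfected isolate, and an infected propagation strain. Repeat if that last flask fails, and identify the progeny if the uninfected isolate yields plaques.

Is this guaranteed to settle things? No. It does find amplification that spotting misses, but a negative applies only to these conditions. A positive might come from your stock, a rare variant or a released prophage, and it does not promise that the phage suppresses growth.

Still, you have a workable rule. When independent repeats rise beyond titration error and any cell-free change, even by just a fewfold, count a host and list it separately as "amplifies in broth".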